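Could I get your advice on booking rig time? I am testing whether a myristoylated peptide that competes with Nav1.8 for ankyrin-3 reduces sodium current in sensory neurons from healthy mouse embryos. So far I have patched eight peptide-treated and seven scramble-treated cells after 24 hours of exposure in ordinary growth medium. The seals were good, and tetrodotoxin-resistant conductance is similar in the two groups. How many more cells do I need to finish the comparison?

More cells under those conditions are unlikely to settle it. Breaking this interaction lowers conductance in sensitized or injured neurons, and yours are neither. Keep your recordings as a resting reference and book time for stimulated groups.

Pretreat for 24 hours as before, at a dose that stimulated cells tolerate. Then expose one coverslip at a time to 250 µM 8-Br-cAMP for 30 minutes at 37°C and patch immediately. Match the time since stimulation between groups, and interleave some unstimulated cells.

Check first that cAMP increases conductance in scramble-treated neurons. Until it does, a null result tells you nothing about the peptide.

Record small neurons in 500 nM tetrodotoxin and convert peak current density to conductance by dividing by the test voltage minus the sodium reversal potential. Compare the two stimulated groups, adjusting for culture.

Budget 16 × (SD/difference)² cells for each. An assumed SD of 0.6 nS/pF and a target difference of 0.5 would require about 24. Few data exist on the effect size, so use pilot recordings to refine those assumptions.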